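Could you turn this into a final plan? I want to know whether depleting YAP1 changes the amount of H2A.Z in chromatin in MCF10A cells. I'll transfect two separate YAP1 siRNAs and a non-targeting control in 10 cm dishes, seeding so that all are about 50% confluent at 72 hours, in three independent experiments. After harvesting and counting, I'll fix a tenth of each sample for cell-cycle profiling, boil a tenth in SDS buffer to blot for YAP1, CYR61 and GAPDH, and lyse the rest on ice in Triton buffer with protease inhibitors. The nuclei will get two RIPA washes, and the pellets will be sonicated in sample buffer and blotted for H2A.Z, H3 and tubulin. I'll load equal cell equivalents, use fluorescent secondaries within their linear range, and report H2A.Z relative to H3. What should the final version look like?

Start by asking which proteins have to survive the washes for your readout to work. RIPA can strip loosely bound regulators from nuclei (reports differ on whether YAP1 washes out), but you measure YAP1 and CYR61 in cells boiled whole, before any extraction. The pellet only has to retain H2A.Z and H3. Both are wrapped in nucleosomes, which generally need far more salt than RIPA contains to come apart, and you do not shear the DNA until washing is over. Losing part of a pellet should remove both together and leave their ratio intact.

Your draft can therefore be the final version. Extraction varies somewhat between labs, so run the first experiment's washes in spare lanes to confirm histone retention as you go. Report H2A.Z/H3 against the matched non-targeting control in each of the three experiments, and call a change when both siRNAs lower YAP1 and CYR61 and move the ratio the same way. Show the cell-cycle profiles alongside, since G1 accumulation could make the effect indirect.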